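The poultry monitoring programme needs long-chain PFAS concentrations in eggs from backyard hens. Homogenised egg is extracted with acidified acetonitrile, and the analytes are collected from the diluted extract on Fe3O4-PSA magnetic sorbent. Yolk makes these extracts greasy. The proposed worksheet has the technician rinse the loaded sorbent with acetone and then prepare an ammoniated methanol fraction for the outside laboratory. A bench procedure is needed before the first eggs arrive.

1. Keep the acetone and treat it as the sample. Unlike a weak anion-exchange cartridge, this sorbent gives up long-chain PFAS to plain solvent. The worksheet would probably discard most of them and submit the remainder.
2. Deal with yolk fat before loading. Freeze the extract at −20 °C for an hour and filter it, because degreasing afterwards also removes analytes.
3. Dilute 1 mL twentyfold with water, adjust to pH 6 and vortex with 20 mg of sorbent for ten minutes. The surface loses its positive charge near pH 8.
4. Separate magnetically, then sonicate the sorbent in 2 mL of acetone for 30 seconds. No base is required.
5. Dispatch that acetone, free of particles, in polypropylene with unlined caps. Fluoropolymers can introduce contamination.
6. Verify the procedure before using real samples, since its limited support comes from milk. Measure every fraction from blanks and from spiked and unspiked egg, adding labelled standards after elution so that they cannot mask losses. Calculate recovery as 100 × (found − unspiked) / added, corrected for the aliquot.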